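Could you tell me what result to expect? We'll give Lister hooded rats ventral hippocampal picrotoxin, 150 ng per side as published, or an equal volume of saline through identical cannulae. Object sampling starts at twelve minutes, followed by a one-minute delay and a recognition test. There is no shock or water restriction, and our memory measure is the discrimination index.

Cannula damage would worry most people, but your saline controls share it. I'm more interested in your reliance on an inherited dose to change memory and nothing else. Taking the brakes off a circuit can alter how an animal moves and attends, and therefore what it gets to learn. Your index may fall, though not necessarily significantly, and any fall could overstate forgetting.

Be prepared for wet dog shakes in most rats, an occasional seizure and less sample exploration, possibly through hyperactivity. Neither your gentle conditions nor dropping to 100 ng guarantees protection. These effects would be leading explanations for a deficit, although a real hippocampal contribution remains possible, as dorsal inactivation can impair recognition at one minute.

Not every lab sees this, so find out in a pilot. Watch from infusion through testing, covering the 5–30 minutes when signs emerge, and compare sampling time with saline. If signs appear, reduce the dose before committing the main cohort.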